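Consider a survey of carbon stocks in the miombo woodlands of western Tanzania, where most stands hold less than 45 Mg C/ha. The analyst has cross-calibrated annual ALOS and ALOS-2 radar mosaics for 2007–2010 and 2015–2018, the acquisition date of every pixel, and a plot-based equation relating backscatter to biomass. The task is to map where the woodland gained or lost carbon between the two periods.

Calculate change for every early–late pair of years, find the satellite-path combinations that are local outliers, and downweight the years responsible before averaging.

A mosaic joins paths imaged on different days. A wet late acquisition mimics growth, and a wet early one mimics loss. An offset of 0.5 dB over eight years resembles 1.5% annual change, when the true regional trend may be a few tenths of a percent. Plain averaging merely dilutes these stripes. Soil moisture regression can also leave them, probably partly because the provider has already adjusted the paths.

1. Aggregate to one hectare in linear power. For all 16 pairs, compute 100 × (late − early) / (early × years elapsed).
2. Take a window covering at least three or four paths, initially 240 km across track by 90 km along track.
3. Divide each change map into segments by days between acquisitions.
4. Find each segment's first and third quartiles, and the fraction of its wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
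5. Flag segments with any statistic outside its 10th–90th percentile range across the window's segments and pairs.
6. Move the window by one-third of its width or height and repeat. Mask an area from a pair if more than half its windows flagged it.
7. Average each period's full-resolution backscatter and dates, weighting each year by its surviving pairs at that pixel.
8. Convert to biomass, subtract, and divide by each pixel's interval.
9. Model the weighted standard error against backscatter at stable sites, and propagate it with calibration error.

The gain over moisture correction is unquantified, so confirm that path edges fade, stable sites stay steady and known clearings persist under several window and percentile settings. The procedure misses bias common to a whole period, can hide brief disturbances, and cannot serve in dense forest, since backscatter saturates around 50–75 Mg C/ha.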